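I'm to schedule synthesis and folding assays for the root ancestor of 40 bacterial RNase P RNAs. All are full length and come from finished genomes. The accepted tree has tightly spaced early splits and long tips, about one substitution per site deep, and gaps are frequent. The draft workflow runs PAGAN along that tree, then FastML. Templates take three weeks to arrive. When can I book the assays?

Fragmentary sequences would be the usual concern with so many gaps, but these are complete.

What makes me pause is that the timetable assumes that informing a heuristic correctly must improve the one answer we keep. It can improve most answers at that one's expense. With simulated proteins on similar trees, the true guide makes PAGAN worse near the root while helping elsewhere. Since the cause is unknown, I can only suspect this for RNA. Still, a misreconstructed molecule might fail to fold, costing us another order or misleading us about the ancestor.

I'll put a week of computing first. I'll simulate RNAs on our tree with plausible indel rates, then try PAGAN with and without our guide, guided PRANK, and MAFFT L-INS-i, which beats both for protein roots. Every reconstruction will use the accepted tree and an untrimmed alignment.

I'll score the root alone, counting extra, missing and mismatched bases against the known ancestor. If the penalty carries over, PAGAN should do better with its own guide. I'll order from the winning pipeline and book the assays for week five.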